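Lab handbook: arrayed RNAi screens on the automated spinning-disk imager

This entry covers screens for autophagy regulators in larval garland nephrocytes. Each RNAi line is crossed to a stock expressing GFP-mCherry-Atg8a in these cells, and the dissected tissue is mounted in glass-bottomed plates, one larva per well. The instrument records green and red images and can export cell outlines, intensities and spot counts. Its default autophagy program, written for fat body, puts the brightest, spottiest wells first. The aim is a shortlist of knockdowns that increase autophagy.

1. Put control, Tor RNAi and Atg5 RNAi larvae on a pilot plate. In these cells, inducing autophagy by Tor knockdown dims the GFP, although autophagic vesicles are abundant by electron microscopy. Inhibiting it by Atg5 or Tsc1 knockdown brightens the GFP. The default program therefore risks shortlisting the opposite of what you want. My own view is that autolysosomes use up the reporter quickly, though I would not rule out altered reporter production.

2. Use one driver and lock the laser power, exposure and gain. Turn off automatic exposure, which would obscure the differences you need to measure.

3. Image both channels in five to ten larvae per genotype. Look at the red images as well as the green, but do not yet rely on spot counts or color ratios. The reporter does not mark large autophagosomes here, and its mCherry signal is irregular.

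4. Export GFP intensity over each whole cell. Average the three brightest representative cells in each larva, then divide by the mean of the control larvae. This gives one score per animal, with controls centered on 1.

5. Establish the direction before loading any unknowns. Labs have had mixed results with this pattern, so check that your Tor animals fall below 1 and your Atg5 animals rise above it. Note whether spot counts follow the controls too, since they may also prove usable. This step matters most, because a reversed scale spoils the entire shortlist.

6. If intensity fails that check, screen with a readout that follows the controls, such as validated spot counts or electron microscopy.

7. If it passes, treat low scores as evidence of more autophagy. An unfamiliar knockdown might dim cells for some other reason, so important hits need a direct look at their vesicles. Sort the screen from dimmest to brightest and send the leading candidates for electron microscopy.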